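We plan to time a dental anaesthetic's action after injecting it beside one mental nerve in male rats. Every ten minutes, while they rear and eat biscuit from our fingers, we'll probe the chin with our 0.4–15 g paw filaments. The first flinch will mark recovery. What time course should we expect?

Your endpoint relies on a stimulus sized for another target. Anything that needs a stronger input will seem incapable of responding. Likewise, an inhibitor dose set on a sensitive form of the proteasome, a protein-degrading complex, leaves a less sensitive form partly active and undercounted.

Here the less sensitive target is the feeding rat's chin. Many rats will ignore 15 g even with sensation restored, so the block will seem prolonged or endless.

Thresholds measured this way average 16–32 g. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, collect three baselines, and define recovery as a return to that side's own value. Include vehicle controls, and don't rely on the opposite side alone. After nerve constriction, at least, its threshold can rise and mimic hypersensitivity on the treated side.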